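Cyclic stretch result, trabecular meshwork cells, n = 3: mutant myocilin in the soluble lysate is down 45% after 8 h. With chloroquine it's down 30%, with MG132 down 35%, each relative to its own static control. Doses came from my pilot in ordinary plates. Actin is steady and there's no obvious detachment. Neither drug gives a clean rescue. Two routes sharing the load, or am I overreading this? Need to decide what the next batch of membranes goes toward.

You're overreading it a little. Rescues of 15 and 10 percentage points at n = 3 could easily be noise, and you haven't yet shown that the protein is degraded. I'd spend the next membranes finding out where it goes.

My first suspect is the insoluble fraction. Mutant myocilin aggregates readily, so stretch could move it into the pellet you discard while actin stays steady. Secretion is also worth checking, because although most mutants are largely retained, stretch could release some. Run static and stretched wells for 8 h, and collect the medium, soluble lysate and pellet from each. Dissolve the pellet in 2% SDS with 8 M urea and reducing agent, without boiling, and load equal proportions of each fraction. Use serum-free or low-serum medium in both groups if the cells tolerate it, so you can concentrate it. If you kept any old pellets, blot those first.

The other concern is whether the drugs worked. Silicone absorbs hydrophobic compounds, so doses chosen on plastic may fall short on membranes. Probe your existing lysates for LC3-II and p62 with chloroquine, and ubiquitinated proteins with MG132. If the responses are weaker than on plastic, retitrate on membranes, trying roughly 25 to 100 µM chloroquine and 5 to 20 µM MG132 while watching viability. Leupeptin at 100 µM is a useful water-soluble lysosomal alternative.

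If the missing myocilin turns up in the pellet or medium, follow that and drop the two-route idea. If the total really falls and both blocks are verified, run vehicle, each drug and both together, static and stretched. Near-complete rescue with the combination, beyond either alone, would support shared routes. Test the stretch by drug interaction on log-transformed values, with each independent experiment as a block.

If the loss survives both drugs, look at reduced synthesis. Myocilin qPCR and a brief puromycin labelling would check transcript levels and overall translation, so save a well per condition for RNA now.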